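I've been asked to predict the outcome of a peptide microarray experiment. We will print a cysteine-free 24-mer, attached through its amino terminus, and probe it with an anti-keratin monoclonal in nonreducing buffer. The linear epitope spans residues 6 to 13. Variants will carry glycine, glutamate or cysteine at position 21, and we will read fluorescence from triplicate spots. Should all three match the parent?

Saying yes would mean assuming that an intact recognition site guarantees an unchanged signal. Yet these measurements reflect how the whole molecule behaves in the assay, so remote alterations can register without touching the partner. A dim spot here could persuade us that the antibody reaches position 21 when it doesn't.

Cysteine is the variant I most suspect. With DNA-barcoded peptides in PepSeq, introducing one tends to depress enrichment wherever it goes, instead of improving capture through dimers. Other flanking replacements can give large rises or falls, with no steady preference by amino acid. Even there the evidence is slim, and disulfide bonding is just a candidate explanation. Peptides fixed to a slide may behave differently, so my forecast is a possible cysteine loss, and no confident direction for the other two.

One position cannot settle this. I'll request the same three substitutions at residues 2, 17, 19 and 23 as well, with parent spots alongside. After subtracting background, I'll group the variant-to-parent ratios by amino acid. If the penalty carries over, cysteine should be low at most sites, and its median ratio will give the size. Before calling position 21 a contact, I'll require a full set of substitutions there, with most of them abolishing binding.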